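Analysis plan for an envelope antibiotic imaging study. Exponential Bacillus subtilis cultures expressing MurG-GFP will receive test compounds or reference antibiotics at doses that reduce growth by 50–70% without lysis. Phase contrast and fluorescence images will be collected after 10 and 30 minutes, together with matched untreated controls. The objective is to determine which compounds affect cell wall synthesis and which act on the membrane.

The fluorescence pattern arises because MurG accompanies fluid membrane domains. Depolarization appears to merge some of these while MurG stays bound, and lipid II binders also generate large foci. The frequency of large foci will therefore not be used to assign a mechanism.

After excluding cells with reduced phase density, a blinded scorer will record large foci, small foci and cytosolic fluorescence as separate features. Samples with large foci will be labeled valinomycin-like if small foci remain, vancomycin-like if they are absent, and nisin-like if MurG is also displaced into the cytosol. Time points will be analyzed separately, because prolonged depolarization leaves fewer small foci.

Each label rests qualitatively on a single drug and will be used only if our references reproduce these patterns. Valinomycin and its medium control will contain 300 mM KCl.

Final assignments will depend on more specific tests. Depolarization will require agreement between DiSC3(5) and GFP-MinD. Wall synthesis arrest will require complete overlap of unclustered, membrane-bound GFP-MreB in frames 30 seconds apart.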